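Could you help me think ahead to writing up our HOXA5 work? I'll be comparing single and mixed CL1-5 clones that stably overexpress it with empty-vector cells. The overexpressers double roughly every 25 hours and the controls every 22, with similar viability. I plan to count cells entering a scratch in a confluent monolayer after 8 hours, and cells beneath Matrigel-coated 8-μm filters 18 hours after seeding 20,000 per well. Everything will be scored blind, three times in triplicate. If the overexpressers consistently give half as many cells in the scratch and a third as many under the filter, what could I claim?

Both assays end in a cell count, so the first thing to weigh is whether slower division could account for the missing cells. Over 8 hours, controls doubling every 22 hours would increase about 1.29-fold and the overexpressers about 1.25-fold, a gap of roughly 3%. Over 18 hours, the figures are about 1.76-fold and 1.65-fold, a gap of roughly 7%. Those estimates assume that the cells keep dividing at full speed, which is generous for a confluent monolayer.

Growth alone would therefore leave the overexpressers at about 97% of control in the scratch and 93% under the filter. You would be seeing 50% and 33%, and correcting for growth only moves those to about 52% and 36%. Similar viability means that cell death doesn't explain the gap either. Agreement between single clones and the mixed population argues against a clonal quirk, while the empty vector controls for transfection and selection.

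Present the counts relative to vector controls, use the three independent experiments as your replicates, and give the doubling times alongside them. You could then claim that stable HOXA5 overexpression suppresses CL1-5 migration and Matrigel invasion in vitro, reducing migration by about half and invasion by about two thirds, far beyond what its slight effect on proliferation could explain.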